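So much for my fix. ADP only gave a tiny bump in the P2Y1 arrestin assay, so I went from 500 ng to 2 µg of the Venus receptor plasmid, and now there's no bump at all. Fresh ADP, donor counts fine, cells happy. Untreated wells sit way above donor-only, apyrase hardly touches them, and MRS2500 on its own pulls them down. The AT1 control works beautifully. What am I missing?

You've probably got too much receptor. P2Y1 is constitutively active, so at high expression it recruits arrestin before you add ADP, using up your window. MRS2500 lowering the baseline when apyrase barely does suggests inverse agonism, rather than just blockade of released nucleotides.

Go well down instead, even far below the arrestin amount, since a narrow titration can sit entirely on the plateau. Per six-well well, try 1, 3, 10, 30, 100, 300 and 1,000 ng, holding donor at about 100 ng and topping up with empty vector. Test vehicle, 10 µM ADP and 1 µM MRS2500 at each, reading at 15 minutes. The baseline and MRS2500 drop should shrink as the ADP response appears. Pick the biggest reproducible ADP response.

Released ADP could still contribute, so check that your apyrase destroys an ADP spike, and handle the cells gently. If the baseline stays high, try ADP against a fixed, submaximal MRS2500 concentration, accepting that potency will shift, or use the MRS2500 drop itself as your readout, which works best at high expression.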